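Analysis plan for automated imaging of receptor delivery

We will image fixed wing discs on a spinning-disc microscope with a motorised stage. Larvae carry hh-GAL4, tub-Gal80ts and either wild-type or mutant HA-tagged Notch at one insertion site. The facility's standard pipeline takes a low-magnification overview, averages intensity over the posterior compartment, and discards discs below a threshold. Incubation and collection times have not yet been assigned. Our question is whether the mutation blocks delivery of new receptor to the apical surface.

We will begin sampling after only two hours at 29 °C and search for individual positive cells, with the intensity filter disabled. Tagged Notch can already be detectable then in well-separated cells. Averaging them with their unlabelled neighbours could make a useful disc look blank, while waiting overnight would mix old and new protein.

Acquisition will tile the posterior compartment at high magnification through the entire epithelial height. Anterior cells will define background. Perinuclear puncta will be checked against Calnexin, because Notch at this stage lies in endoplasmic reticulum that can resemble endosomes.

The remaining larvae will return to 18 °C for one, two or four hours. We will score each isolated cell for Golgi signal (Golgin84), apical signal (compared with endogenously tagged Notch), and endosomal signal (Rab5, Rab7), expected in that order. Delivery will not require a subapical honeycomb, which develops with much longer induction.

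The supporting evidence is qualitative, so a pilot will check the pulse. We will shorten it if cells merge and extend it if none appear. Conclusions will cover gross blocks only.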